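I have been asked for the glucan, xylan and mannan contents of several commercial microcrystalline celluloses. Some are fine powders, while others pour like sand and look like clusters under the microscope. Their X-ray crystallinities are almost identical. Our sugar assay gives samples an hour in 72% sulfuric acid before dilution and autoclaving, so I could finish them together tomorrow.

Those clustered grades may only partly dissolve in an hour, whatever their crystallinity, and I would underestimate glucan. I'll ball-mill and dry them, then swell them for four hours at room temperature before diluting. Xylose and mannose should survive that. Since four hours has little evidence behind it, I'll run one-hour tubes too: more glucose with unchanged minor sugars would mean the hour was too short. I'll total the anhydro sugars against weighed dry mass, because normalising conceals losses, and report any gap. Several percent may remain missing.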